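**Choosing when to measure**

Many effects have a limited lifetime. Intermediates are consumed and lagging responses catch up, so waiting for a process to finish can remove the information sought.

Some bacteria make a brown pigment from homogentisate. This precursor can be plentiful at the first tinge of colour and scarce in a dark culture, probably because it oxidises rapidly. An analyst who waits for full colour may assign the pigment to another pathway.

T cells offer a second example. Stimulated through a sensitive receptor, they display the marker CD69 sooner than through a poor one. By morning both may have reached the plateau. In each case, the most developed sample is a poor guide to what happened earlier.

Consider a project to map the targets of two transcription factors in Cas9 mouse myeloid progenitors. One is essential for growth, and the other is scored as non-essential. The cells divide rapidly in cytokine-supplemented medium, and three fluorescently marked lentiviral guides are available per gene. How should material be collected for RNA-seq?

This project also sets off a process that continues until harvest, giving early contrasts time to shrink. Waiting for a complete knockout is the equivalent of waiting for deep brown, and edited and control pools may converge as the two receptors do. The mechanism would be different and remains unproven, with overgrowth by functional cells and compensation both candidates. The outcome would be too few targets. Unlike pigment, moreover, the response gives no visible cue for collection.

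In such pools, a large transcriptional change can emerge on days 3–5 and disappear by about day 7, even after sorting and for a non-essential gene. Provisionally, collect the essential factor on day 2 and the other on day 4. Because laboratories report mixed results, check these choices with a pilot on days 2, 3, 4, 5 and 7. Include time-matched controls, and follow both the guide-positive fraction and protein loss. Choose the earliest reproducible signature, before cells drop out, and draw no conclusion from a quiet late sample until the earlier ones have been examined.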